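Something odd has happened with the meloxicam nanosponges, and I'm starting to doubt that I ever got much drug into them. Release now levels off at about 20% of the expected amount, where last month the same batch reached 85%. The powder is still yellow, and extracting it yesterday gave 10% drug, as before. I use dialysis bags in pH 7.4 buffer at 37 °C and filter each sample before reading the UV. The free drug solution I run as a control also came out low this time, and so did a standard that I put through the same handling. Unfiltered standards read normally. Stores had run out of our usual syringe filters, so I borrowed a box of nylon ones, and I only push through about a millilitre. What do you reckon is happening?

The nylon filters are very likely adsorbing your meloxicam. Your standard reads low after handling but normally unfiltered, and extraction still gives 10%, so the drug is in the powder. Nylon binds many acidic drugs, and the loss is worst in the first millilitre, before the membrane saturates.

To confirm it, split a standard in release buffer and read it unfiltered, centrifuged and through a fresh nylon filter, collecting successive 1 mL portions. A low first portion, with later ones climbing towards the unfiltered value, settles it.

For the next run, any of these should work:

- Skip filtering if you sample outside the bag, since the dialysis membrane already holds back the particles. Centrifuge anything hazy.
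- Use your usual filters, or try regenerated cellulose or hydrophilic PTFE, checking for 98 to 102% recovery at your lowest concentration.
- If you must use nylon, find the discard volume that gives full recovery, though it may be more than you can spare.

Should the filter test show no loss, check the syringes and tubes the same way.

Don't rescale the affected results, because the fraction lost varies with concentration and volume. Reread any unfiltered samples you kept, or repeat the run with the same batch. Nothing here casts doubt on last month's 85%.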